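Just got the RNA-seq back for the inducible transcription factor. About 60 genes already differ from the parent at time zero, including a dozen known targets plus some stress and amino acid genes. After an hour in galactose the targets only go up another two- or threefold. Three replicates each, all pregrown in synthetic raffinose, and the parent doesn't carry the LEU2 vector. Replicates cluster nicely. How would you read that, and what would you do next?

It looks like leaky expression, with the targets already partly on. In raffinose, GAL promoters lack glucose repression and rely on Gal80, and a little transcription factor can go a long way. The amino acid genes probably reflect the LEU2 and leucine mismatch, while the stress genes could come from either.

First check the factor's own reads at time zero, and the vector's copy number and promoter. Single-copy, full-length GAL1 is very tight in raffinose, but the weaker GALL leaks, probably because it lacks one of the paired Gal4 sites needed for full Gal80 repression. Then run RT-qPCR on the factor and four or five targets, against an empty-vector strain in identical medium, in glucose, raffinose and galactose. Targets that fall to control levels in glucose would confirm the leak.

If so, keep stocks on glucose, move to a single integrated copy under full-length GAL1, and recheck in raffinose. If it still leaks, add control over the factor's activity, such as an estradiol-binding domain fusion. Repeat with the matched control at 0, 15, 30 and 60 minutes to favour direct targets. Your current data remain useful for candidates, though the fold changes probably understate the response.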